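Floating spheres of glioma cells settle and flatten in serum, whether or not they carry a gene needed to stay stem-like. For a fortnight the cultures look similar. The gene's importance becomes plain at four or five weeks, once rare cells that still have it have grown new spheres.

In mice with deficient uterine glands and a weak progesterone response, the implantation signal LIF can fail on the normal day but succeed on the next, when the uterus has caught up. In both systems, keeping to the ordinary calendar makes a postponed response seem impossible.

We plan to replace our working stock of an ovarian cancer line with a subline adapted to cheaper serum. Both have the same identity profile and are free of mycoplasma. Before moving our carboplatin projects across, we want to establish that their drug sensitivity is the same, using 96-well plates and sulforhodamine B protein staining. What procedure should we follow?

Any finding of sameness depends on when we look. Like the late spheres and the unready uterus, sensitive cells may be behind schedule: after carboplatin they probably arrest for days before dying. Staining them as survivors could let us accept a stock with quite different sensitivity. Whereas the mice need a later dose, these cells need longer in the drug.

Agreement at 72 hours can mask carboplatin resistance above tenfold at 120. This is known from one model and untested for serum adaptation, so check directly.

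1. Seed 2,500 to 5,000 cells per well, confirming that untreated wells grow to the end. Fix a baseline plate at dosing.
2. Expose both stocks for 72 and 120 hours, extending the doses downward, in three independent experiments.
3. Normalize each stock to its own untreated wells, and calculate IC50 ratios with confidence intervals.
4. Use the baseline to check whether unequal growth explains any late gap.
5. Withhold approval until the 120-hour curves also agree. Neither low scatter nor a shift with another drug substitutes for them.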